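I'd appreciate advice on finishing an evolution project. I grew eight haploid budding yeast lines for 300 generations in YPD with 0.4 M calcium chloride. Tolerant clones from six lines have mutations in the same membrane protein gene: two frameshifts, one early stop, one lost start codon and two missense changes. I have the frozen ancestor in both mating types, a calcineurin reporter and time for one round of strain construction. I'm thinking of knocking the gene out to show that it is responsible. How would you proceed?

Spend that round putting the observed nucleotide changes into the ancestor. Choose the start loss, a frameshift and a missense allele, and edit the native locus without disturbing anything else. If you leave a marker, put it in the wild-type control too.

Your mutations look like complete losses, but some activity could remain. A knockout might be calcium sensitive even if every one of them confers tolerance, so alone it could make you reject the correct gene. Add one as a comparator if you can borrow it.

Spot tenfold dilutions of the ancestor, reconstructions and corresponding evolved clones on YPD with and without 0.4 M calcium chloride. A reconstruction that matches its evolved clone shows that the allele is sufficient. Leave the reporter out of this decision, since a knockout and an evolved allele can shift it identically while affecting growth in opposite directions.

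Meanwhile, backcross the evolved clones. Two tolerant spores per tetrad point to one locus, and your allele should travel with tolerance. If a reconstruction falls short, use those spores to find the other contributors.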